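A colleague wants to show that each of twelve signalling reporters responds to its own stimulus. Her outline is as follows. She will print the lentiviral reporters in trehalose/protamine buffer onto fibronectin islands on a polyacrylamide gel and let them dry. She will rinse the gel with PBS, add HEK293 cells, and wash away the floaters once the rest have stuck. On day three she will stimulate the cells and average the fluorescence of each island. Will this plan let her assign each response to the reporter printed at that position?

Washing off loose vector and unattached cells is the usual way to get a clean pattern, but on this kind of array it increases cross-contamination between islands. That is true of both her rinse before seeding and her wash after attachment. An island's average could then include a neighbour's reporter, making a silent reporter look responsive. Moving liquid may carry vector across, and the second wash may also dislodge cells that settle elsewhere.

The main revision is to delete both washes. She should proceed as follows.

1. Seed the cells at 40% confluence straight onto the freshly printed, unrinsed array.
2. Leave the dish at room temperature for 30 minutes so that they attach.
3. Transfer it to 37 °C and 5% CO₂ in the same medium, with the unattached cells still in it.
4. Stimulate and image at two to three days, when the array tolerates washes and perfusion. By day four, the cells form mounds that lift off easily.
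5. Before averaging each island, exclude patches that are unusually bright or follow a different time course from the rest. A few cells can express a neighbour's construct even without rinsing.

If she wants to keep a wash, she should test it on replicate dishes from one print run, with two colours on adjacent islands and some islands free of vector. Some dishes stay unrinsed, some are rinsed before seeding, and others are rinsed after attachment. After two to three days, she should measure the fractions of wrong-colour cells on printed islands and fluorescent cells on vector-free ones. A rise with the early rinse points to moved vector, whereas a rise with the later one could reflect vector or cells.

I recommend going ahead with unrinsed seeding, and restoring a wash only if it beats the unrinsed dishes in that comparison.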